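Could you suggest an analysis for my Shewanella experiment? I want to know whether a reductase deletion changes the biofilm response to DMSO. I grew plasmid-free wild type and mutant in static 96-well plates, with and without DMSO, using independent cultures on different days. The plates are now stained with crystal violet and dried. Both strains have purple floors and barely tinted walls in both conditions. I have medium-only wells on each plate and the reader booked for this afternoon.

Most people would dissolve all the stain in each well and compare absorbances, and that is the right plan here.

It becomes misleading when a heavy ring at the air–liquid interface supplies most of the dye. Anaerobic respiration may add biofilm mainly on the bottom, and a large, unchanged ring then pulls the overall fold change toward one. Even an empty vector can thicken the ring enough to conceal a doubling. Such plates call for separate assessment of ring and bottom, along with plasmid-free controls. Your strains carry no vector, however, and their walls are nearly clean, so the total already represents the floor.

1. Add 250 µL of 30% acetic acid to each well, cover, and wait 15 minutes.
2. Transfer 100 µL to a fresh plate and read at 590 nm.
3. Subtract the medium-only blank and average the technical replicates.
4. Divide the DMSO value by the untreated value for each strain on each day.
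5. Compare the log ratios between strains, treating independent cultures as your replicates.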